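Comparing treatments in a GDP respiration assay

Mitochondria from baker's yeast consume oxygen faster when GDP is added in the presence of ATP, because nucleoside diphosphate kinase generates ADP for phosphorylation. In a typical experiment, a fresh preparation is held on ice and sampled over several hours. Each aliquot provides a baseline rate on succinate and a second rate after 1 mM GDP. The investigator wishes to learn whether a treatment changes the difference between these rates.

Divide the session into an initial measurement, a stability check and a comparison.

The initial measurement is an untreated GDP trace, reported on its own. Respiration may more than double on this occasion, whereas later aliquots typically gain only about a quarter. The lower response can last over five hours and does not by itself signal damage. Counterbalancing handles gradual aging, but it cannot share one exceptional trace between two groups. Pooled among three controls, that trace can make an inert treatment seem to remove over half the response.

The stability check begins 15–30 minutes later. Repeat vehicle runs until two consecutive baseline-subtracted responses agree within the assay's repeatability.

For the comparison, interleave vehicle and treatment in balanced order, average only these runs, and confirm stability with a last vehicle trace. If the large initial response is itself of interest, collect one per preparation at a matched time after isolation.

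The cause of the drop is untested, and the evidence is narrow. Check other strains and GDP concentrations with consecutive vehicle runs.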